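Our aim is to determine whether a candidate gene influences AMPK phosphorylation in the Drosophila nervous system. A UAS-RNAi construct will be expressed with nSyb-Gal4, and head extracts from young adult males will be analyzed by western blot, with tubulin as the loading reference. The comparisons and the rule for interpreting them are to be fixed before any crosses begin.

The primary reference will be nSyb-Gal4 driving a hairpin with no fly target, matched for genetic background where possible. Such flies typically show two to three times the head phospho-AMPK of driver-only flies. Driver-only and undriven controls express no hairpin, so a significant difference from them cannot establish that our gene is involved.

We will retain those two controls to detect effects of the driver or insertion alone. We will also drive two or three hairpins against unrelated genes to estimate variation between lines, allowing that some may have real effects. All genotypes will be blotted together.

For each sample we will calculate phospho-AMPK/tubulin. The reported effect will be the knockdown mean divided by the non-targeting mean, with a confidence interval. Neither qPCR nor agreement with a second hairpin will replace this comparison, since the first shows only transcript loss and the second can repeat the artifact.

A value within the spread of driven controls will be reported as inconclusive. A value clearly above it will be called probably gene-specific and tested by RNAi-resistant rescue.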